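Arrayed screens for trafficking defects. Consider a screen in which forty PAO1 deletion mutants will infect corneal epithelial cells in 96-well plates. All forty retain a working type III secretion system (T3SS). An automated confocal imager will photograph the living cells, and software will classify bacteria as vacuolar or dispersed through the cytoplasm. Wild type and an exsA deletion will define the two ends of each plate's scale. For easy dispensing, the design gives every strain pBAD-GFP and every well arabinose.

Fewer PAO1 bacteria show cytoplasmic spread in corneal cells when labeled by pBAD-GFP induction than when labeled by a T3SS-promoter GFP reporter. Induced bacteria also release less effector protein in broth. The exsA control remains in vacuoles, so uniform induction can be expected, on balance, to compress the scale against which every mutant is judged. A host viability channel gives no warning, since wild-type killing is similar with the two labels.

Assign labels by secretion competence. Wild type and the forty test strains receive the reporter. The exsA control cannot activate that promoter and needs another label, for which pBAD-GFP will serve. After adding amikacin at 3 hours, program the dispenser to bring only the exsA wells to 1% arabinose about half an hour later. Restrict classification to invaded cells.

The software will have no signal from reporter-carrying bacteria whose T3SS is off. Run the screen with the reporter, and define a hit as a change in the location of T3SS-expressing bacteria relative to reporter-labeled wild type.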